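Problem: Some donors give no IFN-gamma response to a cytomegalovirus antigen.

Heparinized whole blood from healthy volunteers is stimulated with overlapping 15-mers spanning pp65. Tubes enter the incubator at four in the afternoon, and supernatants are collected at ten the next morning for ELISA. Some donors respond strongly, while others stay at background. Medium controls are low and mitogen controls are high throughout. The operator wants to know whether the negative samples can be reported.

Peptide pools can give false negatives when whole blood is cultured for about a week. That response needs sustained stimulation of proliferating cells, and blood proteases probably remove the peptides too soon. Recombinant protein is the better choice for such cultures.

These tubes, however, were harvested after 18 hours. An overnight assay measures prompt release by circulating effector cells, and peptides work well for that purpose. Keep the pool and interpret the run as usual.

1. Confirm from the worksheet that each sample was set up within the permitted time after collection and received the intended peptide dose. Delays and missed additions are ordinary causes of weak responses.
2. Check that the ELISA standard curve and replicates meet your acceptance criteria.
3. Review each donor's controls. Low medium values show that background is acceptable, and high mitogen values show that the cells can release IFN-gamma.
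4. Confirm that the responding donors received the same peptide lot. Their responses show that the reagent is active, which mitogen cannot establish.
5. Subtract each donor's medium value from the pp65 value.
6. Apply the positivity threshold established for this assay using unexposed donors, and repeat borderline samples.
7. Report valid results below the threshold as showing no detectable overnight response to pp65. Such results are expected among healthy volunteers, since many have never had cytomegalovirus. Short assays favor effector cells, so the report should not claim that all T cell memory is absent.

There is no reason to buy protein or add more peptide for this run. Revisit the format only if the protocol is extended to a week. Evidence for the loss of response in long cultures is preliminary and differs among labs, so at that point compare a known antigen as peptides and as protein, at both harvest times, in sensitized and unexposed donors.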